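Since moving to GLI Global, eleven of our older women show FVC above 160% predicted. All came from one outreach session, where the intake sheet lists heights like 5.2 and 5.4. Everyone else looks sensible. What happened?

Those heights are almost certainly feet and inches, and my bet is that 5.2 and 5.4 ended up as 52 and 54 inches. That turns a woman of 157 cm into one of 132 cm. Predicted FVC scales with roughly height to the power 2.6, so a normal result would come out near 160%, much as you are seeing. Moving from GLI 2012 to GLI Global raises FVC percent predicted somewhat in white women until their late seventies and lowers it after that, but by nowhere near that much, and it wouldn't single out one session.

Look at the height the calculation actually used. Values around 132 and 137 cm confirm it. If you find something else, trace one record from the sheet through the import, looking for a default height or a faulty conversion. Reading 5.2 as decimal feet would be only about a centimetre out, while reading it as centimetres or metres would give an error or an absurd result.

Ask whoever ran the session what the notation meant, then convert by multiplying the feet by 12, adding the inches and multiplying by 2.54. That gives 157.5 cm for 5 ft 2 in and 162.6 cm for 5 ft 4 in. Check any 5.1 against the paper, because a spreadsheet turns 5.10 into 5.1. If the heights were self-reported, remeasure where you can, since older people tend to quote their younger height.

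Recalculate everyone from that session, including those who look normal, because the same error could make a true 60% look like 95%. The measured litres and FEV1/FVC ratio are unaffected, so nobody should need to blow again, but reissue any reports already sent. If the stored heights prove correct, check age, sex and the original curves, along with that day's calibration.

For future sessions, record height in centimetres only and have the form query adult values below 140 or above 200.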